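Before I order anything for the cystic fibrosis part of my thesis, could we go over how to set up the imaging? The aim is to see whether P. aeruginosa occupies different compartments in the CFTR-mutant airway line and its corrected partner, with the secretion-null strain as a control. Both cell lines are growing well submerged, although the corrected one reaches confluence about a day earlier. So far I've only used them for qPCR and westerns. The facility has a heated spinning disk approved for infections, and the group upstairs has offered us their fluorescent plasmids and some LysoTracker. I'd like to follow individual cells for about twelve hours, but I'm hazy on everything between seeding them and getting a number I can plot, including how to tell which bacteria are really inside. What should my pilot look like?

I'd use one eight-well glass-bottom slide, with each line getting wild type in duplicate, secretion-null and no bacteria. Borrow an exoS-promoter GFP reporter for wild type and arabinose-inducible GFP for the null, where that reporter may stay dark. Avoid inducible GFP in wild type, since induction can reduce secretion and cytosolic spread, making it resemble your control. Order slides, amikacin, L-arabinose, a far-red death dye such as DRAQ7, and anti-Pseudomonas antibody.

1. Seed the corrected line a day later so both are just confluent, because density affects invasion.
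2. Infect at MOI 10 for three hours in antibiotic-free medium.
3. Wash, then add 200 µg/mL amikacin to kill extracellular bacteria, 50 nM LysoTracker Red and the death dye. Thirty minutes later, bring the null wells to 1% arabinose.
4. Image five fields per well every 15 minutes for twelve hours at 60x, with 1 µm z-steps, autofocus and CO₂. Reduce the light if uninfected cells suffer.
5. Fix with paraformaldehyde and stain without permeabilizing, using a spare channel. In intact cells, green bacteria without antibody are inside. Fluorescence alone won't tell you, because killed bacteria can still glow.
6. At six hours after infection, score living infected cells as containing acidic vacuoles, LysoTracker-negative clusters, dispersed cytosolic bacteria or a mixture. Plot those percentages, alongside percent infected and dead.

Fix a second slide at six hours to validate your inside calls. Stain it before and after permeabilization, in two colors, to count the secretion-off vacuolar bacteria that the reporter misses in each line. Once this works, aim for 50 infected cells per condition on each of three days, treating days as replicates. Add LAMP1 staining then, since LysoTracker-negative doesn't necessarily mean cytosolic.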